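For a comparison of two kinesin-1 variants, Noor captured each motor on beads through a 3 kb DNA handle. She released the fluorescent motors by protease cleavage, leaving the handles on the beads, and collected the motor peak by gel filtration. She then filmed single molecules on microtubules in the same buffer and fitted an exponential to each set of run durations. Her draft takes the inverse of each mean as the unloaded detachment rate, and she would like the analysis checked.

Noor's analysis is appropriate. A handle of that length would matter if it were still trailing from the motor during imaging. Despite its negligible drag, such DNA slows diffusion away from the microtubule and can lengthen visible runs, probably through rebinding too quick for the camera to resolve.

Her handles stayed on the beads, however, and she imaged purified, released motors. There is no large cargo to delay escape, so these are ordinary bare-motor measurements. She has no reason to scale down the means or add a DNA imaging channel.

She should use the same minimum duration for both variants and treat runs that reach a microtubule end or the final frame as censored. For each variant, the rate is the number of uncensored endings divided by the total observed time beyond the minimum. She should subtract the bleaching rate if it is appreciable, then bootstrap the two rates and their ratio. The results can be reported as unloaded detachment rates in the usual sense, with the buffer and temperature stated.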